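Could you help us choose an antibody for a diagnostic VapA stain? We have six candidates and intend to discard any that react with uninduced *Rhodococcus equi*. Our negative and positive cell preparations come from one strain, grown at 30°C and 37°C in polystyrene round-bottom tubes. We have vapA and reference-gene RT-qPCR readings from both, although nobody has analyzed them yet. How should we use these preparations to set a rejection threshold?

The natural first move is to treat any staining of the 30°C cells as nonspecific. That could eliminate your most sensitive antibody, because growth in plastic can trigger real vapA expression at that temperature, sometimes lifting the transcript by tens of times. Secure the negative material before setting a threshold.

1. Remake both preparations entirely in glass, including the overnight inocula. Use brain heart infusion near pH 7 and three independent cultures per temperature.
2. Alongside them, grow 30°C cultures in several of your polystyrene tubes, keeping volume and agitation equal. Harvest everything at a common growth phase and check pH.
3. Express normalized vapA relative to the 30°C glass cells. Expect the warm cultures to be around a hundredfold higher, and confirm with an established antibody that the glass negatives lack a VapA band.
4. Derive your threshold from replicate staining of those verified negatives.

This behavior has not been widely replicated, and your tubes may prove harmless. Keep them only if they match glass within replicate variation, and retest whenever the lot number changes.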